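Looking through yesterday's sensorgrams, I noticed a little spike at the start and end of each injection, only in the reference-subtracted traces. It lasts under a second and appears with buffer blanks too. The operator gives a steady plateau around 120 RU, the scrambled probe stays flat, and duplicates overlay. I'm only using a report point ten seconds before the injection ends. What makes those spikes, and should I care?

They're harmless subtraction artefacts. The sample reaches the reference and active flow cells a fraction of a second apart, so any small refractive index step briefly fails to cancel at each end of the injection. Seeing them in buffer blanks fits that explanation.

Your report point is well clear of them, and the steady plateau, flat scrambled control and matching duplicates all say the assay is working, so carry on.

If you later want tidier figures or kinetic fits:

- Subtract a buffer blank as well as the reference, which usually removes much of the spike.
- Match the sample buffer closely to the running buffer, particularly for glycerol and salt.
- Exclude a second or so around each injection boundary when fitting.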